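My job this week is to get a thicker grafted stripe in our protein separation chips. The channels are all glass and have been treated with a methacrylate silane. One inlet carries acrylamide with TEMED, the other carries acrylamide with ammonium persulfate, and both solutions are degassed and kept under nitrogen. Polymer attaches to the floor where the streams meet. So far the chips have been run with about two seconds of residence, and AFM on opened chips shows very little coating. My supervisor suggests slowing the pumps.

Is there any reason that more time in the channel would work against me? It can in diazonium/iodide grafting, where making radicals also makes iodine. The iodine appears to accumulate at slow flow and remove the radicals, so the film gets thinner.

My radicals come from persulfate and TEMED, though. The persulfate ends up as sulfate, which is not a radical trap, and this same mixture readily polymerizes standing still whenever we cast a gel. Oxygen would inhibit it, but initiation does not build up oxygen, and I have degassed feeds in glass. The cause of that reversal is missing here.

I'll follow the suggestion, then. Two seconds is very short for a polymerization that normally takes minutes, and slower flow gives the initiator components longer to mix and react. I'll cut both flows fivefold to reach ten seconds, keep the total run time unchanged, and measure the dry step height at the usual position. If I need more, I'll slow down again, watching for a widening stripe or rising pressure from gel forming in the channel.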